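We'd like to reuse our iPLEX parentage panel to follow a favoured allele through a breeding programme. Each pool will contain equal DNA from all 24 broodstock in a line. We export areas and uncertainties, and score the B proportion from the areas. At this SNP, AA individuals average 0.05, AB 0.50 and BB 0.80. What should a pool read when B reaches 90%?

Sampling error won't trouble you, because every breeder is in the pool. Notice, though, that your pure references don't read as pure. When a measurement gives some credit to an ingredient that isn't there, the usable scale shrinks, and mixtures are squeezed along with it.

Your BB animals have no A, yet are being assigned an A peak, probably at least partly from baseline noise. A frequency of 90% lies four-fifths of the way from AB to BB, so expect roughly 0.74. Taken literally, that would suggest that selection was lagging, and even fixation would look like 80%. A heterozygote correction would change nothing, as yours already average 0.50.

Start by taking each peak's uncertainty off its area, in individuals and pools. Call the results x for A and y for B, reject totals below about 3, raise negatives to zero, and use p = atan2(y, x)/(π/2). This can tighten homozygotes markedly with little effect on heterozygotes. Confirm that on a plot, and check a known pool with little A, since a faint real peak could be erased. Then recompute all three genotype means and convert readings above the heterozygote mean as 0.5 + 0.5 × (p − mean_AB)/(mean_BB − mean_AB), capped at 1.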